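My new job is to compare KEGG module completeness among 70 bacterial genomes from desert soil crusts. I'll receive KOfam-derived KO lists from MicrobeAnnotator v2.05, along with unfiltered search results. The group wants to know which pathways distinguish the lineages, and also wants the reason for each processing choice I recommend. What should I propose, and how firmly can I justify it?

First I need to match the lists against the KOs that lack bit score thresholds in our release. My reason is established software behavior: this version takes their hits without a score filter, and even dreadful matches raise module scores. I'll inspect the e-values, drop those calls and recalculate from each protein's accepted hit with the lowest e-value.

Dropping them roughly halves the rate of conflict with eggNOG-mapper. That is independent support, but it can't tell me that every discarded call is wrong. I'll describe affected modules as unresolved.

For profiles with thresholds, I'll revisit unannotated proteins, gathering hits that reach half the threshold with e-values no greater than 1e-5. If they name just one KO, I'll assign it. Here my justification is thinner. For over half of such calls, eggNOG-mapper gives no KO. When it does predict, about nine in ten agree in broad function, versus nearly all ordinary calls. Agreement doesn't prove activity, either.

I'll propose removal followed by rescue, and check alignments, domains and gene neighborhoods wherever a short module or rescued call separates lineages.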